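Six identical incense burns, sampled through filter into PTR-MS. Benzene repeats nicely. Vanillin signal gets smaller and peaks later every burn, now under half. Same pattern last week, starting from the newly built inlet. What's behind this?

Most likely, smoke deposits are building up on the filter and soaking up the vanillin. It is semivolatile, so it dissolves in the collected tar and bleeds out slowly, giving a lower, later peak with each burn. Benzene is too volatile to be held, and its repeatability suggests that the burns, flow and instrument sensitivity are steady. Seeing the same decline from a new inlet fits this well.

The other candidate is the same process on the tubing and fittings, especially upstream of the filter or at a cold spot. To tell them apart, change only the filter and repeat a burn. If vanillin returns to its original height and timing, the filter is responsible. If recovery is partial or absent, replace the tubing or rinse it and the holder with methanol, then dry them warm under clean gas, disconnected from the instrument. You can also draw clean air through the used filter, where a lingering signal at m/z 153 would show stored vanillin coming off.

For the next series, use a fresh PTFE membrane filter for every burn. Keep the line short, in PFA or passivated steel, and heat everything, including the holder, to about 80 to 100 °C if the parts allow. Hold that temperature constant, because heat also releases vanillin from captured particles and adds to your apparent gas signal. Diluting with clean air ahead of the filter, perhaps tenfold if the signal permits, slows the loading. Between burns, flush until m/z 153 returns to baseline.

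If it still drifts within a single burn, collect on a filter followed by a sorbent tube and measure total vanillin by GC-MS, keeping the PTR-MS for the volatile compounds.

Your benzene results should be usable. For vanillin, the first burn on a clean inlet is your best estimate, though even that may read low, and I wouldn't try to correct the later ones using benzene.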